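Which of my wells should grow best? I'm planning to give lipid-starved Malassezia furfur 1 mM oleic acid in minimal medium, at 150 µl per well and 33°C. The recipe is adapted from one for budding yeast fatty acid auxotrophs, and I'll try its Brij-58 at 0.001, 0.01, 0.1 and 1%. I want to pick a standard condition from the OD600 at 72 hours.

Best answer: You're varying the amount of an ingredient whose suitability was established in a different organism. A titration finds an optimum only if the ingredient works at some level. Otherwise everything fails, and the breadth of the range persuades you that the fault lies elsewhere.

Expect none of those wells to grow. Brij-58 is fine for budding yeast, but gives no growth of starved M. furfur across that entire range, and no one knows why. You'd probably end up blaming healthy cells or good oleic acid.

Change the detergent to Tergitol NP-40 (Nonidet P-40 is something else). Dissolve oleic acid at 10 mM in 10% Tergitol with warming, filter, and dilute tenfold into the medium. Run detergent-only wells alongside. They should remain clear while the oleic acid wells grow strongly, making 1% Tergitol your standard condition.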